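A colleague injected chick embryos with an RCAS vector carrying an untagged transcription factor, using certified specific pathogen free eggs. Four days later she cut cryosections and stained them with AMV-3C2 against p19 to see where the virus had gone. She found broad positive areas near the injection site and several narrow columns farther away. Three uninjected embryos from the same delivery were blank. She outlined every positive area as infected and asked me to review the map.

The map cannot be accepted yet. Nearly all chickens carry endogenous proviruses, and some of these make Gag, including p19, even in certified eggs. Expression is common, differs between flockmates, and can form broad domains or columns just like hers. Her blank controls therefore say little about the injected embryos. If a third of the flock were positive, three controls would all be blank about 30% of the time. Adding p27 would not help, since the two proteins are co-expressed.

She should redraw the map from the gp85 envelope protein, because the endogenous loci belong to subgroup E and common vectors to A–D. After looking up her vector's subgroup, she should incubate spare paraformaldehyde-fixed sections overnight at 4°C with the matching chicken antiserum and detect it with fluorescent anti-chicken IgY. For anti-A, 1:5000 is a starting dilution. Support for that serum is thin, so she must titrate it on known infected and uninjected tissue, with a secondary-only control. Without a serum, she can use a subgroup-specific gp85 in situ probe. Only envelope-positive areas should be outlined.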